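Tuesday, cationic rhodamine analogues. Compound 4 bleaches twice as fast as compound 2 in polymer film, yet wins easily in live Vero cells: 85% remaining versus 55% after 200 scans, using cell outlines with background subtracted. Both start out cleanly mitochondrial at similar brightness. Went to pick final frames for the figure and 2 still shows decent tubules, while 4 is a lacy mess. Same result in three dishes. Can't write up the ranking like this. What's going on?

My best bet is that 4 photodamages the mitochondria, which depolarise and release it into the ER, hence the lace. Whole-cell outlines still count escaped dye, and dequenching could inflate it, so 85% doesn't establish photostability. Less likely, 4 redistributes or is toxic without light.

- I'll first remeasure existing movies within mitochondrial masks, rethresholding every frame because mitochondria move and dim, and stopping if masks include lace. I'll plot this beside whole-cell intensity and mitochondrial-to-cytoplasmic contrast, noting when the lace appears.
- Next I'll compare scanned and unscanned fields in one dish. Lace only after scanning means lowering light or loading. Lace in both points to dark toxicity or poor retention.
- ER-GFP and mito-GFP will distinguish relocation from deformed mitochondria. FCCP (5 µM) should reproduce the lace if depolarisation suffices.

I'll rank by scans to 20% mitochondrial signal loss, checking that the order survives modest threshold changes. I'll report ER signal, swelling and film bleaching separately, and show both final frames. For now, 2 looks better.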